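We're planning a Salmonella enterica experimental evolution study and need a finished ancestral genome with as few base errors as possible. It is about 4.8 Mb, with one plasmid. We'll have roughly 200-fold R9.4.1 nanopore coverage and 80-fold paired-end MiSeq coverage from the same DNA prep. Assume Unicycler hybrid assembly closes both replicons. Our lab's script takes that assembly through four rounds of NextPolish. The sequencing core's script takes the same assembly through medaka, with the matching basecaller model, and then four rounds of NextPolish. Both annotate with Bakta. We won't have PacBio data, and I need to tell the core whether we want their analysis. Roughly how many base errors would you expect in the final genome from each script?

Unicycler builds its hybrid assembly mainly from the MiSeq graph, so unique sequence should start out nearly perfect. However, that graph also merges similar repeats. Salmonella's seven rRNA operons and any duplicated insertion sequences can be placed correctly while carrying bases from the wrong copy. Closing both replicons doesn't remove those errors.

I take NextPolish to be using the short reads. Pairs lying deep inside a long repeat cannot identify their own copy, so polishing tends to preserve the majority base. Four rounds add no new positional information. Low depth is a minor concern at 80-fold, and the shared DNA prep makes real differences between the read sets unlikely.

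Medaka recalls the consensus everywhere, including sequence that was already right. With R9.4.1 reads, it could introduce hundreds of errors or more at homopolymers and methylated motifs, even with the matching model. That initially counts against the core's script. But most of those errors should fall in unique sequence, where NextPolish can readily reverse them.

Meanwhile, medaka's reads can span whole repeats and anchor in their flanks, letting it restore the differences between copies. The errors it introduces within repeats should often be repairable too, because short reads from every copy usually agree on the correct homopolymer length. The exchange therefore favors medaka, which removes errors that short reads cannot fix and mostly adds ones they can. Bakta changes no bases.

I would ask for the core's analysis, expecting roughly 5 to 10 residual errors, against several dozen, perhaps 30 to 100, from the lab's script. Most would lie in repeats or long homopolymers. I am fairly confident of the ranking, although either count could be off severalfold. My one precaution would be to run the ancestral reads through the same variant caller as the evolved lines, so that leftover reference errors are not scored as new mutations.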